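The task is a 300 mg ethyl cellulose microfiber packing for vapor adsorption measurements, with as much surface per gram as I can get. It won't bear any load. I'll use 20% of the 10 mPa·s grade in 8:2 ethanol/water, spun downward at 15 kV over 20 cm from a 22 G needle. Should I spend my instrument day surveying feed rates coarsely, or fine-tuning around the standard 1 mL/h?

Fine-tuning presumes that I'm already near the best region, because moving away supposedly only makes things worse. But a rate can affect how a material solidifies as well as how much is made. If it does, distant settings may yield a different structure, of which small adjustments give no hint.

Here I'd be reasoning that faster means thicker, and thicker means less surface. A short excursion would even seem to agree, since spinning deteriorates near 10 mL/h and width peaks around 10 μm near 20. I'd keep my solid, beaded fibers at about 6 m²/g and miss nearly threefold more area.

So I'll survey, and go all the way up. At 100–150 mL/h, this formulation regains a stable jet, its cone retracted into the needle. The fibers arrive separate, bead-free and more uniform. Though about 6 μm wide, they are porous and offer roughly 17 m²/g. Fast flow probably beats tip drying, and ethanol loss may precipitate the polymer in midair.

With the hood on, the collector grounded and the pump checked for back pressure, I'll sample 1, 10, 30, 60, 100 and 150 mL/h for ten minutes apiece. I'll vacuum-dry the samples and cut some fibers frozen in liquid nitrogen to inspect their interiors by electron microscopy. The packing will come from the fastest repeatably steady run with separate, porous, unbeaded fibers.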